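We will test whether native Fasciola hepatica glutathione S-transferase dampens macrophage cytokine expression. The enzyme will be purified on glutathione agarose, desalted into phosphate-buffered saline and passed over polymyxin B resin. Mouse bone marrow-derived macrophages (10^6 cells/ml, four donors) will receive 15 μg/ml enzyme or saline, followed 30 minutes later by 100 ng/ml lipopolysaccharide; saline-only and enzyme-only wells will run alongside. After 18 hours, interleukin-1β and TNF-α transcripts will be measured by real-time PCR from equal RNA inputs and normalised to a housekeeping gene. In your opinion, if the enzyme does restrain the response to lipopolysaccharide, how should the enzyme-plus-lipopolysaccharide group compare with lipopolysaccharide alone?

The enzyme-plus-lipopolysaccharide group should contain less interleukin-1β and TNF-α mRNA than the group given lipopolysaccharide alone. In the PCR, this will appear as later threshold cycles for the cytokines relative to the housekeeping gene, with each extra cycle representing roughly a halving. Partial suppression would leave expression above the saline baseline, and enzyme-only wells should stay near that baseline if the preparation is not itself stimulatory.

Lipopolysaccharide at 100 ng/ml strongly induces both genes through TLR4, and adding the enzyme 30 minutes earlier gives it the opportunity to act as signalling begins. The two genes need not fall equally. TNF-α mRNA peaks within the first few hours and will have declined considerably by 18 hours, whereas interleukin-1β mRNA tends to persist and may show the clearer difference.

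Could lower expression simply mean that the preparation kills the macrophages? Cell loss would reduce total cytokine output, but you are measuring transcripts in equal amounts of RNA, normalised to a housekeeping gene. Dead cells contribute little intact RNA, and having fewer cells does not in itself lower that ratio. Toxicity would have to leave the surviving cells too sick to sustain cytokine transcription while sparing the reference transcript. There is little reason to expect this from a soluble detoxification enzyme at roughly 0.3 μM dimer, exchanged into saline to remove the elution reagents. Substantial killing, with or without lipopolysaccharide, would also be apparent from poor RNA yields. It is therefore an unlikely explanation for a reduction here.

Compare the two stimulated groups within each mouse, using paired ΔCt values and treating the four animals as the replicates. A consistent decrease would support the conclusion that the enzyme dampens lipopolysaccharide-induced expression of these cytokines.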